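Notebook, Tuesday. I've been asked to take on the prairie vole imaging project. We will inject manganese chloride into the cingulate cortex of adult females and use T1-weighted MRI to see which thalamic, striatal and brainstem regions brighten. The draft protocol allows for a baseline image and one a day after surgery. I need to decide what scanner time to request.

I could underestimate early signal with that draft. In male mice given cingulate injections, the thalamic reticular nucleus and locus coeruleus are enhanced at 6 h but fade by 24 h, as other areas gain. The reason is unsettled, and anything early beside the fourth ventricle might be leakage into cerebrospinal fluid.

I can't assume female voles match, so I'll check. My pilot will use baseline, 30 min, 6 h and 24 h, comparing each target's delayed values relative to 30 min. I'll drop the 6 h slot only if every target holds or gains.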